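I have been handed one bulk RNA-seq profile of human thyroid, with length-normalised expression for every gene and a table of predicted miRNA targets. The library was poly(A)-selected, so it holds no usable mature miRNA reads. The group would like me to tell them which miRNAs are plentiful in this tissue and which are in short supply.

I can answer only the first half. I will compare each family's expressed targets with all expressed predicted targets, using a one-sided rank sum test for lower expression. Lowered targets suggest a plentiful miRNA. Reversing that reading fails, because miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Raised sets tend to have long, GC-poor 3′UTRs, so their position may reflect the genes themselves. I will label both raised and unshifted families "no detected repression" and expect similar abundance in the two groups.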